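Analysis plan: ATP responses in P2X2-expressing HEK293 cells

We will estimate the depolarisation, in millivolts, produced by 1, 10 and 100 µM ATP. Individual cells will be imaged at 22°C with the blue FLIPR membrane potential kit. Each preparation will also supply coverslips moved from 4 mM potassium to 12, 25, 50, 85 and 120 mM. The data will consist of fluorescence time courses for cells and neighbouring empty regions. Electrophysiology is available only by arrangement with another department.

Approach. We will calibrate against Nernst voltage changes, which can agree with voltage clamp to about 10% when K⁺ dominates the potential. We will use the Goldman-Hodgkin-Katz (GHK) equation only with permeabilities measured in these cells, because overstated Na⁺ and Cl⁻ terms shorten the voltage axis and can cut estimates by half.

Data preparation. Calibration solutions must replace Na⁺ with K⁺ and hold dye and quencher constant. We will subtract background, define F0 in 4 mM K⁺, and measure F about 30 seconds into each step so that the slow dye can settle.

Fitting. For each preparation, we will regress ln(F/F0) on ln(K/4 mM) and inspect linearity. Only concentrations exceeding 10 mM will enter, and the intercept will be estimated, because cells depart from Nernst behaviour near resting K⁺. The slope equals −z, where z is the dye's apparent charge.

Acceptance. This is the decisive stage, since K⁺ dominance varies among HEK cultures and a straight line does not establish it. We will compare z with −0.7.

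- A magnitude around 0.6–0.7 will allow conversion to proceed.
- A magnitude well below 0.6 will suspend conversion. Such cells may depolarise less than predicted, making ATP responses appear at least twice their true size. We will first arrange perforated-patch voltage clamp with simultaneous fluorescence.
- A magnitude of 1 or more will be treated as probable underestimation, and the voltage assignments will be reviewed. Any compressed GHK calibration will be refitted and rechecked or, if raw data are missing, its voltage changes multiplied by |z|/0.7.

Conversion. Accepted calibrations will give ΔV = (25.4 mV/|z|) × ln(1 + ΔF/F0). At other temperatures, the constant will be multiplied by T/295 K.

Reporting. We will state z beside each result. Values will describe changes only, and events faster than several seconds will be blurred. The reference charge has had little direct validation, so we will seek a clamp check for any conclusion that depends on a narrow margin.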